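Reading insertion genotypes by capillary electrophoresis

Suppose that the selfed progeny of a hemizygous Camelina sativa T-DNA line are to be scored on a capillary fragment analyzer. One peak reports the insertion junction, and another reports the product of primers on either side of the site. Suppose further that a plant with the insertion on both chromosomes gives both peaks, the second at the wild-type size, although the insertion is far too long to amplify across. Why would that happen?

With both target copies interrupted, the flanking primers can amplify a related locus of the same size. This occurs at one known insertion site in hexaploid camelina, while some other sites behave normally. The source is probably a homeolog, the corresponding locus in another subgenome. An instrument that measures length cannot identify the product, and neither can a sibling's sequence, since the same primers read on target in hemizygotes.

Sequence the flanking and junction products of each two-peak plant, along with a wild-type flanking product. Compare the flanking reads with the genomic portion of the junction read at bases that distinguish the related copies. Agreement supports hemizygosity. Consistent disagreement, when the wild type agrees, indicates a probable homozygote.

If a dozen or more carriers all read on target and no homozygote appears, suspect an abnormal insertion and try another. If products are off target, design primers that span a wider interval and have more 3' mismatches to the homeologs. Provided the wild type and on-target siblings retain the flanking peak, score the carriers that lose it as homozygous.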